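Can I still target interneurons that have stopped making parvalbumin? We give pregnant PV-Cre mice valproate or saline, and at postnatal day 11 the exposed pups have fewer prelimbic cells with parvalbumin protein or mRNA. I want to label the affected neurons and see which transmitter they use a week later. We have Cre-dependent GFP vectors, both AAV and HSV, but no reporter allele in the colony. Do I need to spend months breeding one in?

Best answer: Counts like yours can fall because living neurons turn the parvalbumin gene down below detection. Cre protein may outlast that change, or be replenished by undetectable transcription. Your virus needs only enough Cre, so breeding may be unnecessary.

The deciding test is to stain for Cre itself in exposed and saline pups at your injection age. Pair it with parvalbumin protein and, separately, mRNA. For each pup, divide Cre-positive, parvalbumin-negative cells by all Cre-positive cells. Saline pups give the baseline mismatch. A higher fraction after valproate, with stable total Cre counts, indicates that affected cells remain accessible.

If so, inject promptly with HSV, which labels within about three days, whereas AAV takes weeks to peak. Count every GFP cell, then classify by parvalbumin, GABA and VGLUT1. Discarding parvalbumin-negative cells as leak would remove the very neurons you want. Measure leak in Cre-negative littermates, and check death with apoptosis staining and total neuron counts.

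Evidence is limited, and nobody knows how long Cre lasts. If yours has gone, inject earlier or breed the reporter.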